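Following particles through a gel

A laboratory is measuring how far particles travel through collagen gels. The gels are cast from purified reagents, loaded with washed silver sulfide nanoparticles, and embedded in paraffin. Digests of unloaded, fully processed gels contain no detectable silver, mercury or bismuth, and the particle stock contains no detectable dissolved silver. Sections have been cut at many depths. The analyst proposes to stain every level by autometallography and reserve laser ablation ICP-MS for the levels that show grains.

Stain every level and let the result decide which ones are mapped, as proposed. Such screening fails when a specimen may hold metal in forms that the stain cannot develop. Human brain, with its lifetime of unknown exposures, is an example, and unstained sections from it can give positive maps. These gels received only silver sulfide, which is practically insoluble and is exactly the kind of deposit that the stain develops. Sensitivity therefore decides the matter, and a level without grains can be expected to give a blank map.

1. Include a section known to contain the particles and a section of unloaded gel in each staining run. Accept the run only if the first develops and the second stays clean.

2. Develop all sections under the same conditions. Count grains over a fixed area, and call a level positive when its count clearly exceeds that of the unloaded gel.

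3. Record negative levels as having no detectable particles. They need no instrument time.

4. For each positive level, map silver-107 on an adjacent, unstained section. The developer itself deposits silver, so a stained section cannot be used. A thickness of 7 µm and a 50 µm spot are reasonable starting values.

5. Set the map threshold from blanks and unloaded gel. Distrust signal confined to cut edges, and check doubtful signal against silver-109.

6. Report the greatest depth with staining above background, together with the maps. Near that depth, a level may show grains but no mapped signal, which suggests that the particles are too few for ablation to detect.

The grains can be attributed to the added silver sulfide directly. A silver-removal control is needed when mercury or bismuth could also have seeded them, but here only one metal was supplied and the processed gel contributes no competing candidate.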